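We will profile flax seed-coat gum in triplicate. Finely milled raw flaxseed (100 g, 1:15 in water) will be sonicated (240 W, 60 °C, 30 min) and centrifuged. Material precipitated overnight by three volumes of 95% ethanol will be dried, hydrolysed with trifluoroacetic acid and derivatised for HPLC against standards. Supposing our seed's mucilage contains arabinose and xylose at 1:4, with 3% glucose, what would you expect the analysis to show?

I begin with the milling, because it decides what the water can reach. Flax mucilage sits in the outermost seed-coat cells and comes off intact seeds on soaking. Fine milling also exposes the embryo and endosperm, with their protein, oil, soluble sugars and cell walls. Warm water and sonication will then release some of their arabinose-rich pectins and glucose-containing polymers such as xyloglucan. Mature flax has little starch, so I would not expect that to be the main source.

Would this be enough to matter? Mucilage makes up only several percent of the seed. As a rough illustration, 5 g of gum sugars at 3% glucose contains 0.15 g of glucose, so just 0.5 g more from the other tissues would raise it to about 12%. That is a small release from 100 g of flour.

The later steps will not undo it. Centrifugation removes debris and much of the oil but leaves dissolved polymers. Ethanol at about 71% precipitates those polymers and protein with the gum, and an unwashed pellet also retains some sucrose, raffinose and glucosides. Trifluoroacetic acid releases their sugars, and derivatisation labels them regardless of origin.

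Could cavitation destroy the sugars themselves? It mainly shortens chains, which barely changes composition after hydrolysis. Acid causes some pentose loss and releases uronic acids incompletely, but I expect those biases to be smaller than the contamination.

I would therefore expect a mixed whole-seed profile, with glucose well above 3%, plausibly a major peak, and arabinose to xylose shifted above 1:4, alongside galactose, rhamnose and galacturonic acid. The exact values need measuring, and triplicates could agree closely while misrepresenting the gum. To profile seed-coat mucilage, I would extract intact seeds in water with gentle stirring, strain them out, and precipitate and wash the gum. Running the milled preparation alongside would show how much the interior contributes.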